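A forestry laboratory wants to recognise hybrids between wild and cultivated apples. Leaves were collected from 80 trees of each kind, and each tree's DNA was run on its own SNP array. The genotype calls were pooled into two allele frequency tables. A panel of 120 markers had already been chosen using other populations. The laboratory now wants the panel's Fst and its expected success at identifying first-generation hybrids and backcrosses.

Most people would first put the observed frequencies straight into a simulation, and following the data from their source shows that this is right.

A diploid tree carries g = 0, 1 or 2 copies of an allele. For n trees, the estimated frequency is f = Σg/(2n), with sampling variance p(1 − p)/(2n) under random mating, where p is the true frequency.

Had DNA been mixed before typing, f would come from signal intensities and carry an extra error of variance σ². This would enlarge the expected squared difference between populations, adding roughly σ²/H to Fst, where H is between-population heterozygosity. Rare shared alleles could also read as absent. Such frequencies need moving toward each other before simulation.

Here every tree had its own array, and only the calls were combined, so the extra term vanishes.

Calculate Fst with the usual sample-size correction. Simulate first-generation hybrids by drawing one allele per locus from each table, cross these to simulated parents for backcrosses, and report the fraction of each class correctly identified.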